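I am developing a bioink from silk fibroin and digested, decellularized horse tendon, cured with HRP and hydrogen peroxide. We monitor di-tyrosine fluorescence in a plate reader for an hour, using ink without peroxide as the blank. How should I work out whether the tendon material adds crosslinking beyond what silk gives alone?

Run tendon matrix alone and silk alone, matching the ink's concentrations and both reagent doses. Reacting matrix can lose background fluorescence for roughly ten minutes, especially with more peroxide, which your blank and a starting baseline would overlook. Evidence is sparse, so check whether tendon dips too. If so, zero its curve at the bottom, count gains from there, and report the fall separately. Zero silk and ink at the start. Compare the ink with the two component gains summed, remembering that an excess could mean either extra crosslinks or less background loss.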